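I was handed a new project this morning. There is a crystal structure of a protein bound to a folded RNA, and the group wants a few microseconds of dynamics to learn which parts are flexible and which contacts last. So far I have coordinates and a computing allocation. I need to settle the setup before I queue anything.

How well a simulated complex holds together depends partly on its water model, so I cannot take every movement for flexibility. Cheap polarization sounds right for a charged interface, yet O3P with ff19SB/OL3 can unravel protein loops, ends and metal sites in a few hundred nanoseconds. I'll stay with fixed charges.

My habit would be ff19SB/OL3 in OPC alone. But OPC can let an interface or an elaborate RNA fold come apart late, and microseconds are what I've been asked for. The evidence on interfaces is slim, so I'll check by building ff14SB/OL3 in SPC/E alongside it.

Both get matching ions, restrained structural metals, staged equilibration and four 500 ns replicas before I extend. I'll plot interface and RNA tertiary contacts over the entire length, and keep protein and RNA RMSD apart so one cannot mask the other. Wherever one setup moves more, I'll watch those residues before calling it better sampling. Contacts lost in only one setup get reported as model dependent. Even agreement won't prove either is accurate.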